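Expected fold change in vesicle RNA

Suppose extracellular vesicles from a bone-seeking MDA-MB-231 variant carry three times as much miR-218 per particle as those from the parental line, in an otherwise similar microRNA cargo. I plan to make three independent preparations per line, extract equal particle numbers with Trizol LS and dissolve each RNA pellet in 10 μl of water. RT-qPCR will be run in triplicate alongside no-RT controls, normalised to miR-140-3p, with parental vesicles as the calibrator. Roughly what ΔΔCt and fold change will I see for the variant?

Three times as much miR-218 per particle should bring its Ct forward by log₂(3), or about 1.6 cycles, assuming near-perfect amplification efficiency.

Normalisation could hide that difference if miR-140-3p also rose in the variant's vesicles. Here, however, the remaining cargo is similar and you are extracting equal particle numbers, so the reference should be steady. Differences in RNA pellet recovery affect both microRNAs and largely cancel in the ΔCt.

The simple prediction therefore holds. Allowing a few tenths of a cycle of scatter between preparations, expect **a ΔΔCt of about −1.6 and a fold change of about 3**, with parental vesicles set to 1.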